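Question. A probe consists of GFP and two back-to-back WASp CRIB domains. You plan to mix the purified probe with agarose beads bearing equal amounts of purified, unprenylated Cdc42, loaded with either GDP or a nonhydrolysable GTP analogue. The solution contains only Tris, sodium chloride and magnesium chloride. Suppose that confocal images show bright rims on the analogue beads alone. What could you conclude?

Model answer. A rim formed by a probe with repeated domains can be ambiguous, because repetition may stabilise secondary interactions too. In HeLa cells, this arrangement lines the plasma membrane before stimulation, possibly through phosphoinositides. Cellular sensors therefore work better with the domains separated by the fluorescent protein, or with one domain on a dimeric tag.

Unwanted membrane binding requires a membrane, however, and this mixture of purified proteins, agarose and salts has no lipid at all. The two sets of beads differ only in their nucleotide, so the ordinary reading holds: the probe binds Cdc42 directly and prefers its active form. Subtract background, compare rim intensities between the two sets, and report nucleotide-dependent binding using the probe as it stands.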